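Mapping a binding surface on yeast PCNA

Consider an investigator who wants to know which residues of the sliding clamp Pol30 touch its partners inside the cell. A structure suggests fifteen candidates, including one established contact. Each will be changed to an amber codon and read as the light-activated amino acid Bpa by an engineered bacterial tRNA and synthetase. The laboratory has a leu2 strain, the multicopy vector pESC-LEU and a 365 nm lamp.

Most people would insert the gene and leave the selectable marker untouched, but here that preserves an unwanted passenger. The LEU2 fragment in pESC-LEU includes the gene for tRNA3-Leu, which is reported to reduce Bpa incorporation greatly. Less incorporation means fainter cross-links and overlooked contacts. The extra tRNA might misread amber codons or hinder the engineered tRNA, although neither explanation is established. The essential precaution is to disable this gene before any mutants are made.

Begin with the sequence itself, as the map may not show the gene. It starts 463 nucleotides upstream of the LEU2 start codon. After checking that HpaI and SfoI cut nowhere else, use them to excise the segment between their sites in the gene. Both leave blunt ends, so the purified backbone can be religated directly. Where the sites are unsuitable, use inverse PCR and preserve the LEU2 promoter. Sequence the junction and confirm growth in medium lacking leucine.

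Next, replace the galactose promoters with POL30 under its own promoter. Add a C-terminal triple FLAG tag followed by a non-amber stop. Introduce one amber codon per plasmid, retaining the parent as a control.

Before completing the panel, grow a few constructs with and without Bpa, initially at 0.5 mM, and compare full-length protein. A strong band without Bpa reveals readthrough, so complementation is insufficient proof of incorporation. Irradiate cells carrying the established contact mutant on ice, delivering about 54 kJ per square meter at 365 nm over 15 minutes. Interpret negative positions only once this control gives a shifted band dependent on both Bpa and light. Even then, remember that Bpa reaches only about 3 angstroms.

Support for the interference is qualitative and confined to one multicopy vector. Effects on low-copy plasmids or other unnatural amino acids remain plausible but untested. Comparing one amber construct on original and repaired backbones measures the effect locally. Other LEU2 vectors deserve inspection, but need repair only if they carry the gene.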